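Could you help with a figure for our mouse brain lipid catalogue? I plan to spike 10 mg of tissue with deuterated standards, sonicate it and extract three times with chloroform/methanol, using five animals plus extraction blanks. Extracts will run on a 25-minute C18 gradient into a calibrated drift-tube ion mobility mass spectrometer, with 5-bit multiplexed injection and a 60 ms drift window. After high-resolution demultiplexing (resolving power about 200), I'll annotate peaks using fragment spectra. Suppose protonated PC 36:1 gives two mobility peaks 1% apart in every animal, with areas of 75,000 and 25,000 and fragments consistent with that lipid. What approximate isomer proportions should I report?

Let's imagine we publish 75:25 and it proves wrong, despite clean blanks, good recoveries and five agreeing animals. We would have needed something that reproducibly makes a second peak without a second isomer.

Demultiplexing is one candidate, since an abundant lipid can saturate the detector and distort the reconstruction. However, encoding ghosts tend to appear at offsets tied to the injection sequence, whose steps are about 2 ms here. Our spacing is only about 0.4 ms, and a neighbour holding a quarter of the signal would be a large artefact. A diluted injection would check this cheaply.

Could we be counting the two-carbon-13 isotopologue of PC 36:2? It has nearly the same mass and also gives the phosphocholine fragment, but C18 normally separates lipids differing by a double bond, so it should have eluted earlier.

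That leaves one molecule adopting two gas-phase shapes, which fragments wouldn't reveal. We would need both shapes to persist for tens of milliseconds, whereas flexible protonated PCs generally average into one peak. A similar doublet in our deuterated PC standard would be the warning. Meanwhile, resolving power of 200 gives widths of about 0.5%, so our peaks are two widths apart and can be integrated well. Closely related PC isomers also share a charged headgroup and should respond similarly.

We should therefore report approximately 75% and 25%, or 3:1, as relative isomer abundances estimated from mobility peak areas. Let's label them PC 36:1 isomers A and B unless standards or diagnostic fragments establish their chain or double-bond positions.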